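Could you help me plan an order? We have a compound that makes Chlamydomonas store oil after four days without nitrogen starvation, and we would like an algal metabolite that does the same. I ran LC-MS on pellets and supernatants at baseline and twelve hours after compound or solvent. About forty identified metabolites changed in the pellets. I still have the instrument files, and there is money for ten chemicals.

The natural first move is to order the ten strongest increases. That can buy you irrelevant drug responses while missing a signal that drops in pellets because it is exported.

Before spending, find a structural relative that reaches the target but induces no oil. Run a small targeted follow-up on pellets and supernatants from baseline, solvent, compound and relative together. Discard medium components and solvent-shared changes, keeping both rises and falls.

Using ANOVA with Tukey's test, put first whatever your compound changes against both controls while the relative matches solvent. Other differences between the compounds follow, and common responses go last.

Next, integrate each candidate's mass and retention time in the raw supernatant files with the threshold off. Move risers up without rejecting undetected candidates. If no suitable relative exists, rank on this evidence and reserve purchases for both directions.

Dose the exact molecules, scoring oil and viability, then check hits against neighbors and breakdown products. Support for this approach is limited, so exclude leakage and trace labeled precursors before claiming export.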